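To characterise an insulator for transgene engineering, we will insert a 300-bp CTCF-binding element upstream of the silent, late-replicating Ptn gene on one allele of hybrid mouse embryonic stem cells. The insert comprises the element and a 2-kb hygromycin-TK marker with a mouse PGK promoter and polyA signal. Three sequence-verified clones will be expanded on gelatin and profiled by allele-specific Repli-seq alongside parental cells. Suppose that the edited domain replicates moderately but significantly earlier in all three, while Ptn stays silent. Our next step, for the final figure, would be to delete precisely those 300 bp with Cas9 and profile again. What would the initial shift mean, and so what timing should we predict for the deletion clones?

Your Repli-seq comparison records the effect of adding about 2.3 kb to one allele, whereas your prediction concerns only 300 bp of it. The shift itself would be credible. Three clones make a clonal accident unlikely, the unedited homologue controls for culture on gelatin and cell-cycle differences, and the parental profile accounts for any existing difference between the two strains' alleles.

Attribution is harder, because all three clones also share an active PGK promoter driving hygromycin-TK. A strong promoter and its transcription can advance replication in a late domain, plausibly by opening chromatin and favouring nearby initiation. Selecting with hygromycin would also have favoured precisely those clones in which the cassette works. A moderate advance fits that explanation well.

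Ptn staying silent might seem to exclude transcription, but it reports only on Ptn. The marker has its own promoter and ends at its own polyA signal, so it can be busily transcribed without producing any Ptn RNA. The domain therefore contains an active gene even though its resident gene is off.

Could the CTCF element be responsible anyway? It might alter contacts or shield the marker from silencing. However, replication timing in embryonic stem cells is largely independent of CTCF, and a lone binding element has no obvious means of making origins fire earlier. Your precise deletion would remove the weaker candidate and leave the stronger one in place, so it is unlikely to deliver a reversion.

Predict that the deletion clones will stay moderately early, like the insertion clones. The initial shift most likely reflects the active PGK marker and does not establish an insulator effect. I am fairly confident, though the cause is unproven. Before building the final figure around that deletion, remove the whole marker, promoter included, and profile the element alone, which I expect to replicate late.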